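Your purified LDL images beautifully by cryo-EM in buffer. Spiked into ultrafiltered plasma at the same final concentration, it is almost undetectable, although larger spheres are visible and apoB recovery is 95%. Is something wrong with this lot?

The lot is very unlikely to be at fault, given its appearance in buffer and your apoB recovery. Assuming you used the retained fraction from ultrafiltration, these are the likely causes, in order:

1. Plasma protein is masking the LDL. Even a 100 kDa filter retains immunoglobulins, fibrinogen and some albumin after washing. Superimposed through the ice, these obscure a 22 nm particle, while larger spheres, probably native VLDL, stay visible. Remove the protein on Superose 6 or by KBr flotation at 1.063 g/mL. Further ultrafiltration won't remove it effectively, and a 35 nm vesicle column depletes LDL along with it.
2. The ice is thicker, or fewer particles enter the holes, because plasma is viscous and its proteins occupy the surfaces. Blot a few seconds longer and image the thinnest ice at 3 to 4 µm underfocus.
3. The LDL has aggregated or fused, which apoB recovery would not reveal. This is less likely, but spike after any concentration step and avoid vortexing or freezing.

For a quick check, image unspiked plasma alongside LDL in buffer containing 60 mg/mL albumin. Large spheres in the blank are native, and LDL disappearing in albumin points to background or ice effects. You can also dilute the plasma tenfold before spiking, keeping the LDL concentration unchanged. Some background may persist, so a poor result would not rule out masking.

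If cleanup doesn't restore the particles, send us the lot number and size exclusion traces of spiked and unspiked plasma, where aggregation would shift apoB towards the void volume.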